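A hasty reader takes an unchanged firing threshold to mean an unchanged neuron. Yet an abrupt current step can miss reduced excitability, probably because even a diminished sodium current manages one spike when pushed suddenly. Slowly rising current exposes the loss.

Likewise, detergent can strip the nuclear lining normally from mutant worm germ cells, although its protein fails to move inward as it should. Residual phosphorylation possibly suffices for the easier task. Both tests apparently pass a weakened system.

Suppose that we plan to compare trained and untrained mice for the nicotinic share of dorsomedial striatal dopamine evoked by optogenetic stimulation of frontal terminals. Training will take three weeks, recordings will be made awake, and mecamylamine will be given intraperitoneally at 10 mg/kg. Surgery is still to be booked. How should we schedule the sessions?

This comparison also rests on a forceful test. Light, like the current step, may push a response through despite partial block, though that is unproven. This injection can spare optogenetically evoked dopamine while strongly reducing visual responses, so both groups could falsely show no nicotinic share. Gentler stimulation helps with neurons but can't be relied on here. Schedule around local infusion, which ordinarily removes about 60%.

1. Implant optofluid cannulas, combining fiber and drug channel, before training.
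2. Book counterbalanced drug and saline days for every mouse.
3. Record 7.5 minutes of baseline.
4. Infuse saline or 2 µg/µL mecamylamine at 0.06 µL/min, and record again after ten minutes.
5. Calculate percent remaining, and compare the drug–saline difference between groups.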